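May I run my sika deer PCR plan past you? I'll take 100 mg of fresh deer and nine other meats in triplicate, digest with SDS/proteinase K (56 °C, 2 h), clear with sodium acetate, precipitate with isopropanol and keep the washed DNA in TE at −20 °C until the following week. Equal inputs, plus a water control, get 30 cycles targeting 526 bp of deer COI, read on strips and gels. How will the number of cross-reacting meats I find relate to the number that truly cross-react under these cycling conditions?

The 526 bp target catches my eye first, because it is fairly long for a meat identification assay. If DNA from the other meats were broken into shorter pieces, a species that could cross-react would look negative, and you would overrate your primers.

Could that happen here, though? You would need most of the template to be cut below roughly 500 bases, which is the sort of damage caused by canning, rendering or advanced decay. Fresh meat digested with SDS and proteinase K normally yields fragments of tens of kilobases. Two hours at 56 °C is gentle, the digestion destroys nucleases, and washed DNA in TE at −20 °C keeps for years, so a week is negligible. COI is also present at hundreds to thousands of copies per cell, leaving plenty of intact targets despite some shearing. Your deer DNA goes through the same extraction and storage, so its band will confirm that the procedure preserves amplifiable template of that length.

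So I expect the number you find to match the number that truly cross-react among those nine meats, at that input and 30 cycles. A cross-reacting meat should give a test line and a gel band across its triplicates, while the rest should give only the strip's control line. If the deer is positive and the water is clean, you can take the negatives as real. Go ahead as planned.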